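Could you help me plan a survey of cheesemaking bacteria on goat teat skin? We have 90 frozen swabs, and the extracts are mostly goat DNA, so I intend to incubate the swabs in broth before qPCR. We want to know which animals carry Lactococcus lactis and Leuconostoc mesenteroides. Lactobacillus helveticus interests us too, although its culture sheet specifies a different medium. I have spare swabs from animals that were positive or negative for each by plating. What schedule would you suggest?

Keep all three targets for now. A culture sheet describes an organism growing alone, and it may behave differently alongside swab material and other bacteria. Let the spare swabs set your schedule.

1. Incubate known positives and negatives individually in your intended broth.
2. Pellet 1 mL at the start and every few hours, continuing well after total growth stops.
3. Run total 16S and all three species assays with equal DNA input.
4. Plot each species, keeping its positives apart from its negatives. A pooled median can conceal growth in a few carriers.
5. Harvest the survey when the targets are jointly highest in positives and clearly above negatives.

The late samples matter most. Total 16S follows the dominant organisms, so it can flatten while a minor species is still increasing. In cattle swab broths, for example, supposedly fragile *Histophilus somni* can peak about four hours after that plateau. Your timings will need their own curves, and any target that never rises needs other conditions. Report carriage only, because incubation changes the original proportions.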